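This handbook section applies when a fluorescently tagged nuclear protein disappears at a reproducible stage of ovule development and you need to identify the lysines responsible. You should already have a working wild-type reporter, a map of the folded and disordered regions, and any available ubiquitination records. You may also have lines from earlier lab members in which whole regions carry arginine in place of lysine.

Test the strongest candidate lysines singly, even where the whole-domain mutant is cleared normally. Additional substitutions can cancel a stabilizing one. How often this happens is unknown.

1. Prioritize sites ubiquitinated in any tissue, because conservation and exposure are weaker predictors. With about ten unranked sites, test each.
2. Build singles and one small set, minimizing changes per fold. Large blocks and lysine-free backgrounds can hide the effect.
3. Express them inducibly, since stable variants can abort gametophytes.
4. Measure abundance against wild type before clearance and in cells that retain the protein. A dim start makes disappearance uninformative, although a bright start guarantees nothing.
5. Record the fraction of stage-matched cells with signal per independent line, because real persistence should recur across lines. Replication cannot repair a misleading construct.
6. Separate a positive set into the suspect and the remainder to locate the effect. If no single works, try small combinations, since sites may be redundant.
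7. Check localization and, for chromatin proteins, photobleaching recovery to exclude tighter binding. Claim a ubiquitin acceptor only with biochemical evidence.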